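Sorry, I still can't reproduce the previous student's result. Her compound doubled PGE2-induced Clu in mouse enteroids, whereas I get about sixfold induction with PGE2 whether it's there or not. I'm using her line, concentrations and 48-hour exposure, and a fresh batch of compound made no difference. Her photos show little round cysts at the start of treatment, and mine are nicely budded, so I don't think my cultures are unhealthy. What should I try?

My best bet is that you're treating too late after splitting. Her small cysts were probably freshly passaged, while yours sound healthy but older. YAP, which drives Clu, is active for roughly the first 72 hours and then declines, so a compound that only sustains it has little to act on afterward. PGE2 works at either age, so your sixfold induction doesn't rule this out. Whether her compound acts this way needs testing.

Check her notes or photo dates for the time since splitting, whether she seeded fragments or single cells, and any Wnt3a, CHIR99021 or Y-27632. Then, from one culture, compare treatment starting a day after splitting, while they are still round, with your usual start. Give each vehicle, compound, PGE2 and both for 48 hours. If you can, stain untreated wells for nuclear YAP daily through day 4 to see when it falls. Wnt-rich medium also produces cysts, so if her medium differed, add that as a third arm. If you can't find out, try about 50 percent Wnt3a-conditioned medium.

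The other good possibility is that your PGE2 response is already at its ceiling, since her stock could have been weaker at the same nominal concentration. Include PGE2 at a tenth and a hundredth of your usual dose, with and without compound. Enhancement only at lower doses points to saturation, whereas enhancement only with the early start points to timing. Compare ΔCt values with hers too, because fold changes hide baseline differences.

If neither restores it over three passages, thaw an early vial of her line and match her matrix and R-spondin source. After that, I'd report the effect as not reproducing under these conditions, stating the start days tested.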